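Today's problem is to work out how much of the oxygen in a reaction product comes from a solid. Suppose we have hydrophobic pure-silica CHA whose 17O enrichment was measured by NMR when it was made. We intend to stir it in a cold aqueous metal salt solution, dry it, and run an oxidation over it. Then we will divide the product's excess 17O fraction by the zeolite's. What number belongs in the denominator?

Remeasure the zeolite after the wet step, using dried powder and short-flip-angle 17O magic-angle-spinning NMR against a known standard. CHA loses oxygen label to ordinary room-temperature water, hydrophobic or not, so the original figure would understate the solid's contribution. Diffraction and silicon NMR cannot reveal that loss.

Try keeping your stock dry while rehearsing on unlabelled powder. Then treat half of a small labelled portion, dry it and the untreated half identically, and compare 17O signal per milligram. A fall beyond scatter is lost label. Divide by the freshly measured excess.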